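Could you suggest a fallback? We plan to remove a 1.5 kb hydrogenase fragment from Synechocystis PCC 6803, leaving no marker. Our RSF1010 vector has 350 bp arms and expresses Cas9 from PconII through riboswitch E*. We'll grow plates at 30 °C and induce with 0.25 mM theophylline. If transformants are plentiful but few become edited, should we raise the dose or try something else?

I'd look first at the low-output promoter in front of an enzyme with so much to do. When a system is built mainly to be harmless before induction, it can remain nearly harmless afterwards. More inducer can't be relied on to help, because opening a translational switch doesn't make its promoter stronger.

Your cells hold about twenty chromosomes, and Cas9 probably wouldn't clear the original sequence from all of them. Abundant transformants would make the vector look sound, and you might wrongly decide that this locus resists deletion. PconII reportedly edits poorly with B, C and E* alike, although the supporting evidence is slim.

Rebuild for enough induced expression together with low leak. Use strong Ptrc, keep its 5′ UTR and the constant region, and follow them with riboswitch B and untagged Cas9. B is the tight switch here, whereas E* leaks more and C is leaky despite being weak. Add PnrsB driving LVA-tagged MazF now, as the vector otherwise persists without selection.

Select uninduced, suspend three fresh colonies separately to an OD730 of 0.2, and plate fivefold dilutions with and without 0.25 mM theophylline. Doubling that dose costs survivors without improving editing. Genotype green colonies after 10–14 days, restreak mixed ones on inducer, and cure the clean ones on nickel.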